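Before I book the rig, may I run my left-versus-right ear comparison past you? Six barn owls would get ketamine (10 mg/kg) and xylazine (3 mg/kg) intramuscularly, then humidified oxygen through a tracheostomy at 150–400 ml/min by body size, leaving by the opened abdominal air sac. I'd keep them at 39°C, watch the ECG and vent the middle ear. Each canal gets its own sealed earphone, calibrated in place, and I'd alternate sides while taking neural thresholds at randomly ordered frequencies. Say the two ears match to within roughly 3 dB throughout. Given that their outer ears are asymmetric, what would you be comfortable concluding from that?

From the owl's side, the biggest change is that oxygen now streams continuously through its lungs. Bird lungs are built for one-way flow, so oxygenation should be good, although carbon dioxide could wash out within minutes and shift pH. Over the following hours, anaesthetic depth will also vary. Both cochleae receive the same blood, however, and you alternate sides, randomise frequencies and hold temperature steady. To conceal a real asymmetry, these changes would have to favour the poorer ear by just the right amount at each frequency, which is implausible. Venting also prevents pressure from gradually building across the eardrums.

Sound can reach the opposite ear through the interaural canal, but it is strongly attenuated at the higher frequencies where outer ear asymmetry matters. Near threshold, the stimulated ear should dominate the response there.

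What the owl never experiences on your rig is sound filtered by its ruff, preaural flaps and offset ear openings. The calibrated earphones bypass those structures, so you are testing what lies downstream.

I would be comfortable concluding that the two ears are equally sensitive to sound pressure in the canal, to within about 3 dB, over the tested frequencies in this preparation. That supports functionally matched middle and inner ears at threshold, with the asymmetric outer ears supplying the direction-dependent level differences used to judge elevation. It does not imply equal free-field sensitivity for a given source direction. I would book the rig.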